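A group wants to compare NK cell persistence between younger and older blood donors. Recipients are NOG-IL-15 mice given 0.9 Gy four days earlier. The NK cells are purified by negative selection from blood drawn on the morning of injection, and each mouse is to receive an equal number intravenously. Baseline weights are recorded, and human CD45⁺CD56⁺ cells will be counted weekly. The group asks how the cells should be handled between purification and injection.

The handling follows from what produces each measurement.

First, a cell's behavior just after transfer reflects the stimulation it received beforehand. About two weeks on feeders with IL-15 and IL-21 leaves NK cells highly activated. In irradiated IL-15 transgenic hosts, they can then release IFN-γ and cause weight loss within 48 hours.

Second, that activation outlasts a wash. Expanded cells therefore get two to four days of cytokine-free culture to let it subside.

Third, these cells were circulating in a donor that same morning. They have met neither feeders nor added cytokines, so there is no culture-induced activation to subside.

Fourth, the weekly counts depend on how many healthy cells went in and how well host IL-15 maintains them. Holding fresh cells for days without cytokines would cost viability and could distort the age comparison.

It follows that ordinary same-day transfer is correct. Wash the cells, count the viable ones, and inject equal numbers promptly, keeping handling times alike across donors. Weigh the mice under the approved monitoring plan, and compare NK cells per microliter of blood over time, treating the donor as the unit of replication.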